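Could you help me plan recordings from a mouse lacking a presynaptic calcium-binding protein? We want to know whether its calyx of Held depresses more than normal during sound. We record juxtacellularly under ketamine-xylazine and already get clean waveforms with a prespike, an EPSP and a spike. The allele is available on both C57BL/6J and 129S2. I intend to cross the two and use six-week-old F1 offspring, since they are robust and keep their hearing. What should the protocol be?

Change the breeding first: use mutant and wild-type littermates on pure C57BL/6J. Principal neurons in your proposed hybrids fire at around 60 Hz in silence, roughly twice the C57BL/6J rate or a little more, and sound produces very little further depression. Their synapses are probably already depressed at baseline, so both genotypes could look flat even if your protein matters.

In a simple depletion model, evoked strength divided by baseline strength is about (1 + fτ × spontaneous rate) / (1 + fτ × evoked rate), where f is the fraction depleted per spike and τ is the recovery time constant. Faster spontaneous firing moves that ratio toward one.

1. Record at 30–60 days, when C57BL/6J hearing can still be normal, and check it with auditory brainstem responses.
2. Measure each cell's spontaneous rate. Cells below 20 Hz tell you most, but make up only a third to a half of the total. To get twelve per genotype, plan on 24–36 recordings each.
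3. Play 400 ms broadband bursts at 80 dB SPL, which should sustain about 150 Hz. Add a second burst after 40–1280 ms to probe recovery, using 4 s sweeps.
4. Take the EPSP's maximum rate of rise as strength, because its peak merges with the spike. Divide the mean in the last 50 ms of the burst by the pre-sound mean.
5. Plot this ratio against spontaneous rate, and compare genotypes separately below and above 20 Hz. Pooling can shrink a difference by about half.
6. Check that quiet controls fall to roughly 60% of baseline and that controls recover with a time constant near 200 ms. Confirm that the genotypes have similar spontaneous and evoked rates.

The strain advice rests on few animals and one cross, and tonic depression is an inference, so examine your first controls before expanding the colony.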